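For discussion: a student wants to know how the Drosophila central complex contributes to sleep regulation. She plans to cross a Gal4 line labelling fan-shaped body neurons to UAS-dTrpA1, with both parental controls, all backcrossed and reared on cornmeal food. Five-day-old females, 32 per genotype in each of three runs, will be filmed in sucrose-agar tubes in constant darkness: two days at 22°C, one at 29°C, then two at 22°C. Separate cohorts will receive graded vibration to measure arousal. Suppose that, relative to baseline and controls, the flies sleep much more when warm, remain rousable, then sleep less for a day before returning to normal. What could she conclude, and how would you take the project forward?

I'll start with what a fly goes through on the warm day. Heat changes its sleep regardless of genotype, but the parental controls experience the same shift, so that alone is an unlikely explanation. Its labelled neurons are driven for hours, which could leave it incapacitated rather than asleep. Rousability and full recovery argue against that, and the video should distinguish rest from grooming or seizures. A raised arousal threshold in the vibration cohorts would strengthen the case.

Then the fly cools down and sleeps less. I could call that discharged sleep need, but have I shown anything beyond the order of events? The heat reached every cell expressing dTrpA1, possibly including ventral nerve cord neurons, and I don't know which cells either change requires.

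Reasoning takes me no further. There is experimental evidence that the two phases can come apart, with brain-induced sleep persisting and the subsequent loss disappearing once cord expression is blocked. Support is thin, coming from one line, but it means her apparent rebound might not result from the extra sleep.

I would conclude only that the labelled neurons promote a reversible, sleep-like state. Before pursuing homeostasis, she should rerun the same schedule with and without tsh-Gal80, checking brain and cord expression, and test whether it alters each phase. Losing only the drop, with induction undiminished, would argue against rebound. Keeping both would leave homeostasis open, and losing both would mean neither belongs to the brain target alone.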